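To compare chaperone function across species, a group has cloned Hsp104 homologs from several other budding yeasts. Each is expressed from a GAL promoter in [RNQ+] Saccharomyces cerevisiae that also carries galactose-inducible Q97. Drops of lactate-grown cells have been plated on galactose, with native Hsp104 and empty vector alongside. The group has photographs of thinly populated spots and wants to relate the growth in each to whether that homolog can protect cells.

Scoring sparse spots as negative could misclassify working homologs. A drop of N cells gives about Np colonies, where p is the fraction protected in time. Because Q97 aggregates within hours, co-induction can leave p tiny. Spontaneous escape also occurs with vector, so count colonies and treat a recurring excess as support.

Growth in galactose should raise p for active homologs, probably through Rnq1 seed loss and outgrowth. Therefore preculture overnight in selective 2% galactose, equalize densities, respot and score uniform growth. This is an extrapolation for homologs, so verify that native Hsp104 rescues evenly while vector fails.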